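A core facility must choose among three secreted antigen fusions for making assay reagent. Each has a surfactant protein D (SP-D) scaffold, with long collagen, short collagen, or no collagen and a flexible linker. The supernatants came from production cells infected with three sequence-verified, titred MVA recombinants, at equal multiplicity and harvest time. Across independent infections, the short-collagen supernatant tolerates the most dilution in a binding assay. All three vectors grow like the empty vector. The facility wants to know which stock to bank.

Most people would bank the stock with the highest dilution endpoint. To see whether that is justified, consider how an endpoint arises.

1. Let a design accumulate to concentration C, with activity s per unit protein. Its supernatant activity is approximately A = C × s.
2. Diluting by a factor D leaves activity A/D. If a fixed, unsaturated signal requires activity T, the endpoint is D = C × s/T.
3. For two designs in one assay, T cancels, giving D₁/D₂ = (C₁/C₂) × (s₁/s₂).
4. Concentration depends on how the gene is expressed. The measured ratio can therefore be trusted for production only if the concentration ratio carries over, along with the proteins' relative quality.

Step 4 can fail when the samples come from transfer plasmids transfected into poxvirus-infected cells. A collagen-containing SP-D fusion may lead there, yet be so poorly expressed from the genome that a collagen-free fusion with a linker overtakes it. The evidence is narrow, and in MVA this is an untested possibility. With only plasmid data, one would still build the collagen-free virus alongside the winner and compare their output.

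The facility's samples, however, came from the recombinants themselves, in production cells under matched conditions. Any penalty for expressing collagen from the genome is already included in C. There is no further change of expression setting to allow for, so the ordinary reading holds.

5. Read each endpoint at the same signal, calculate the ratios between designs within each infection, and confirm that the lead exceeds the variation between runs.
6. Select the highest reproducible activity per volume, provided replication matches the empty vector.

The short-collagen recombinant leads consistently and grows normally. The facility should bank it.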